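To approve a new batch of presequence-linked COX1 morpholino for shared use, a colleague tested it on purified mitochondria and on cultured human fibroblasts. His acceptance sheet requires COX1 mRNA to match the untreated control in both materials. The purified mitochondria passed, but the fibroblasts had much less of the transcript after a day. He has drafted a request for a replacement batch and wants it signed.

Rejecting this batch could discard a working reagent. Non-cleaving COX1 blockers can quickly deplete the message in human cells while leaving it intact in isolated mitochondria. Base approval on labeling newly synthesized proteins under emetine. Then check that untargeted transcripts hold steady and that an internal-site morpholino spares COX1 RNA.

Reduced translation may explain the loss, but ribosome inhibitors give falls, rises or no change depending on the lab, and nobody knows why. Verify the pattern in these fibroblasts, and measure other targets individually, because their responses differ.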